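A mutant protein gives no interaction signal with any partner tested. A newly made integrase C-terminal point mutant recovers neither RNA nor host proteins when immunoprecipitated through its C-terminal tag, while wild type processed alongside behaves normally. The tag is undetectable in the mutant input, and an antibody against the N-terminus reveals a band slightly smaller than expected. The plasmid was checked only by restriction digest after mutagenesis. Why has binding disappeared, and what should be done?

The mutant most likely carries a premature stop codon or frameshift introduced during mutagenesis, so the C-terminal tag is never made. That explains both the shorter band and the missing tag in the input. Without the tag, the immunoprecipitation captures no integrase, so the experiment says nothing yet about binding. A restriction digest would miss such a small change.

Sequence the plasmid before repeating anything, ideally the whole construct, and check the reading frame through the end of the tag. The result separates the possibilities, in order of likelihood:

- A stop or frameshift near the mutation points to a primer synthesis or design error. Check the primer design, then sequence three or four other colonies. If all are faulty, remake the mutant with new primers.
- A deleted tag, or a stop just before it, suggests a PCR error or an untagged template. Verify the parent plasmid and remake the mutant from the stock used for the working wild type.
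- A fully correct sequence suggests that the mutation exposes the C-terminus to proteolysis. Lyse cells directly in hot SDS sample buffer and blot with both antibodies. If full-length protein appears, clipping occurs during extraction, so work quickly and cold with fresh protease inhibitors. If it remains short, cleavage probably occurs in cells, and a more conservative substitution is the best fallback.

Moving the tag to the N-terminus would only recover a truncated protein, whose binding defects could not be assigned to the intended substitution.

Once a verified clone gives a full-length band with both antibodies, repeat the immunoprecipitation beside wild type and an untagged control. Blot input, unbound and eluted fractions, and compare RNA and host protein recovery relative to the amount of integrase captured.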